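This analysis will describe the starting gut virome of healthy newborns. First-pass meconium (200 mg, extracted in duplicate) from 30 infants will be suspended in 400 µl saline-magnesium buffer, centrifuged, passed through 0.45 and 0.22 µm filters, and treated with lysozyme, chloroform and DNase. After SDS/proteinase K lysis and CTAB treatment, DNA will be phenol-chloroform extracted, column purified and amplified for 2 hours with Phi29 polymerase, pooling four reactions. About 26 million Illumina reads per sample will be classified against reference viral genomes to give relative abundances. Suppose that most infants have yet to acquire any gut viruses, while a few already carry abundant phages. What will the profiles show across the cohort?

The reading depends on what this workflow produces when a sample contains almost no viral DNA. Filtration, chloroform and DNase will remove most cellular and free DNA, leaving virus-free meconium with very little template. Phi29 will still amplify whatever is present, including trace DNA from buffers, enzymes and columns, and residual human or bacterial DNA. It particularly favours small circular single-stranded genomes. With 26 million reads, some of this material will match viral references, and conversion to relative abundance will scale those matches to 100% however few there were.

In the few infants with abundant phages, real template should outcompete this background, giving strong genome coverage and profiles that differ between individuals, although amplification will distort the proportions. In the rest, background will supply essentially the whole viral profile. Because the reagents are shared, these infants may look alike, suggesting a core newborn virome, with sporadic differences from random amplification. Duplicate extractions will not resolve this, because both contain the same contaminants, and pooling four reactions will not remove them.

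We will therefore carry buffer-only and collection blanks through every step in each batch. We will also add a known amount of an unrelated phage before processing to estimate recovery and load, and count virus-like particles in the filtrates by fluorescence microscopy. A virus will be accepted only if it clearly exceeds the blanks relative to the spike, has broad genome coverage and is confirmed by qPCR on unamplified extract. Samples with nothing meeting these criteria will be reported as having no detectable DNA virome.

As originally designed, the profiles would show apparent viral communities in nearly all 30 infants. Only the few phage-rich profiles would reflect the gut, while the rest would mainly describe reagent contamination and misclassified reads, hiding the fact that most infants start without detectable viruses.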